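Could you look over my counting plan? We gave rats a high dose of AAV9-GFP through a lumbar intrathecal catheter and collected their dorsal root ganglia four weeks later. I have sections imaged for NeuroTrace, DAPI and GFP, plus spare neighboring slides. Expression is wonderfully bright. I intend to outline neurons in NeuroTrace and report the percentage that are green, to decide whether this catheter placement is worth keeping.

Very bright neurons can lose NeuroTrace staining, so your plan could undercount transduction. First outline nucleated neurons with GFP hidden (N), and count those above a threshold from untransduced ganglia (P). Then search unsaturated GFP images for unoutlined positive cells with neuronal shape, size and a nucleus (A). For each rat, report 100 × (P + A)/(N + A) beside 100 × P/N. This correction is unvalidated and may be small.

Stain the spare slides with hematoxylin and eosin, and score them blind for satellite cell nodules replacing neurons. If you find lesions, your percentage describes surviving neurons.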